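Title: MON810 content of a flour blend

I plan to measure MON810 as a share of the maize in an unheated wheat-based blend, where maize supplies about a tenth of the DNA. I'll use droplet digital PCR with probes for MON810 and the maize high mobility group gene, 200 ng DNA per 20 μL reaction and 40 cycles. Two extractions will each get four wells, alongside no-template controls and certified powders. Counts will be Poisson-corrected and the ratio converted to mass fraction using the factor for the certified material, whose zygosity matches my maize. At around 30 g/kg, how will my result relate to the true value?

Each reaction contains about 20 ng of maize DNA, or roughly 7,000 copies of the reference gene. At 30 g/kg, hemizygous material gives a copy ratio of roughly 1.2–1.8%, so expect around 100 MON810 copies per well.

Is that few enough to bias the ratio? It would matter if only a handful of droplets were positive, because stray false positives and sampling noise would then dominate. Here, even allowing for unread droplets, eight wells should give roughly 500–800 MON810-positive droplets. That means a counting error of about 4–5% relative, with no preferred direction. Wheat dilutes both maize targets equally and contributes to neither, while the matching zygosity makes your conversion factor appropriate.

Pool the four wells for each extraction, convert the ratios and average the two results. Your result should agree with the true value, about 30 g of MON810 per kg of maize, with scatter of roughly a few g/kg once extraction variation is included.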